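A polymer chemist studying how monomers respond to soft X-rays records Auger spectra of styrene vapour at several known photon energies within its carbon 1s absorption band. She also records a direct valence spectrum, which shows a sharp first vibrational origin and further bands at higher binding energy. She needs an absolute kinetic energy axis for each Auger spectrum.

**1. Most people would first locate the sharp origin by fitting the direct spectrum's vibrational spacings. Why might that fail?**

Motion in the core-excited state redistributes intensity and can introduce other progressions. The origin keeps its energy but may become unidentifiable. Fitting an excited level in its place overestimates kinetic energies by roughly one to a few tenths of an eV.

**2. What should she use as her reference?**

She should use the band with the most stable envelope, even if another is sharper. To find it, she overlays each isolated one-hole band on its direct counterpart at every photon energy, with resolution matched and height and offset free. Experience with this approach is limited, so she cannot assume which band will win. If all change, she needs a calibrant gas at identical settings.

**3. How does she correct the axis?**

She calibrates the direct spectrum on its origin and reads off the chosen band's peak, BE_ref. She locates the same peak at KE_ref in each Auger spectrum and adds Δ = (hν − BE_ref) − KE_ref throughout.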